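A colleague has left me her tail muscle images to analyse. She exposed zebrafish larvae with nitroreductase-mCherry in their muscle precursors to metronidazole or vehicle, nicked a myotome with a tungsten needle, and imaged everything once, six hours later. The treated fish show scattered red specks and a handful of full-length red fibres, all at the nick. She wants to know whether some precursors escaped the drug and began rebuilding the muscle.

I cannot read those fibres as evidence of escape. Six hours is early for repair, and they sit exactly where ablation and injury coincide. The likeliest explanation is that damaged fibres took in mCherry spilled by dying precursors, with no fusion at any time. Her vehicle fish cannot rule this out, since they lack the dying cells.

I will leave these fibres out of the repair count and describe them as probable uptake, showing neither survival nor regeneration. I must add that uptake is an inference and that, without earlier images, I cannot exclude pre-existing label.

For survival, I will count intact mononucleate precursors against vehicle, omitting debris-filled phagocytes, and report both exclusions. An independent reporter would reveal cells that the transgene misses.

For repair, I need a repeat that follows the same myotomes before wounding, a few hours afterwards and daily for three days, at fixed settings. I expect the early label to fade. Only new, lasting label from roughly one to two days, matching the vehicle timing, will count as candidate repair.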